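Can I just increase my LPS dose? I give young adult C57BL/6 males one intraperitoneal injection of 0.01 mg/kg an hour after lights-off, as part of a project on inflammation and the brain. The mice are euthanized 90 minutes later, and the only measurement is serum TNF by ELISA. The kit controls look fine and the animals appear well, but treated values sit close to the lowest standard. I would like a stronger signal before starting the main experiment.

**Best answer:** Serum TNF peaks roughly one to two hours after LPS and responds strongly at doses far below the lethal range. You have room to increase yours.

Escalation becomes a problem when the goal is fluorescein leak across the blood-brain barrier. There, one evening injection may do little at 3 mg/kg yet kill animals at 5 mg/kg, which is the reason for giving 2 mg/kg on two successive evenings. Even that outcome varies among laboratories and needs a local pilot.

Your experiment ends at 90 minutes with a cytokine measurement, so it requires neither barrier leak nor survival through prolonged illness. An injection the day before could actually blunt TNF through endotoxin tolerance.

Run an ordinary single-dose titration within your approved protocol, for example with vehicle and 0.03, 0.1 and 0.3 mg/kg. Hold the lot, injection time and collection interval constant. Choose the lowest dose that separates clearly from vehicle, and dilute the serum as needed to stay on the standard curve.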